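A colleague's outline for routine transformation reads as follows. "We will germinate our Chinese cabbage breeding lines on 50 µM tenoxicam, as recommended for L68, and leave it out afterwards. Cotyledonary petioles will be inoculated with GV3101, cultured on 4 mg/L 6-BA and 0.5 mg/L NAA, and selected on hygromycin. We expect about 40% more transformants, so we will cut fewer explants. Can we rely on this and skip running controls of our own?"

Review: The timing is right, but run a check before reducing explant numbers. The gain of about 40% is in total shoots, from L68 inoculated with GV3101 and grown without selection. It is a partial recovery, and it comes from treating the germinating seed. The same dose in co-cultivation or shoot induction gives nothing, so keep it out of those media as planned.

Your outline changes the genotype, adds hygromycin, and treats extra shoots as extra transformants. The benefit may not survive any of those steps. Tenoxicam reportedly aids transformation in some species but can fail in others, including Brassica rapa itself. Check it as follows.

1. Pick a breeding line that already regenerates well.

2. Tune NAA on inoculated explants of that line, for example at 0.2, 0.5 and 0.6 mg/L. Inoculated L68 gains about a quarter at 0.5 mg/L and loses that advantage at 0.6 mg/L, so the useful range can be narrow. Use your best level in both co-cultivation and induction, without presuming that its gain adds to that of tenoxicam.

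3. Germinate a single seed lot for 4–5 days on 50 µM tenoxicam or an equal amount of solvent. This is the comparison that matters most.

4. Inoculate or mock-inoculate explants from each group, and co-cultivate all of them identically.

5. Grow part of every group without hygromycin, so that total regeneration can be compared. Put the remaining inoculated explants through your intended selection.

6. After 25–30 days on induction medium, count total and confirmed transgenic shoots, recording the source explant so that siblings aren't scored as separate events.

7. Compare the unselected totals. Improvement only with bacteria suggests protection from infection, and similar improvement in the mocks suggests a general effect on regeneration.

Keep your present explant numbers for now. Make tenoxicam routine if it produces more independent transgenic shoots per explant than solvent under your own selection.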